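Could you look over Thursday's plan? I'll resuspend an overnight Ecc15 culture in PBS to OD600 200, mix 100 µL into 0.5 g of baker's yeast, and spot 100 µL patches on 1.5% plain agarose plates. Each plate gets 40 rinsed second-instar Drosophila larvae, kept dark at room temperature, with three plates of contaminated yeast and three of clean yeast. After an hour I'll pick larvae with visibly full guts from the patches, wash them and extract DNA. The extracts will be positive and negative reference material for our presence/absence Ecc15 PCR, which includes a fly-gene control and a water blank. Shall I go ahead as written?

An OD600 of 200, diluted roughly sixfold into yeast, still makes a very heavily contaminated meal. Even a small gutful should carry far more Ecc15 DNA than a working PCR needs, and an hour is enough for larvae to take in food.

Suppose the exposed larvae give the band you expect. What else could have produced it? Bacteria clinging to the cuticle might survive the wash, and dead bacteria in the gut would amplify too. Either would matter if you were measuring ingestion or colonization. You only need larval extract containing Ecc15 DNA, and it qualifies wherever that DNA sat. Primers reacting with fly, yeast or resident bacteria would also amplify the clean-yeast extracts, while contaminated reagents would show in the water blank.

Now suppose the exposed larvae give nothing. Ecc15 at high doses can make larvae stop feeding or leave the food, which is the most relevant biological risk. However, you are collecting early, from the patches themselves, and choosing visibly full guts. Some of that content could be earlier food, but with 120 exposed larvae and such a dense inoculum, an extract without target is unlikely. An hour also gives little opportunity for clearance, and killing the bacteria would not immediately remove their DNA. A failed extraction or strong inhibition would be revealed by the fly-gene control.

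Could the negative material be blank for the wrong reason? That same fly-gene reaction shows whether it contains amplifiable DNA. Could it pick up Ecc15 from the positives? The groups feed on separate plates, and any carryover during handling large enough to matter would appear as a band the first time you ran the reference. Plain agarose and darkness at room temperature pose no problem over so short a period.

These extracts will not establish a detection limit, but you are not asking them to. For positive and negative references in a presence/absence assay, the plan is sound, so go ahead on Thursday as written.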